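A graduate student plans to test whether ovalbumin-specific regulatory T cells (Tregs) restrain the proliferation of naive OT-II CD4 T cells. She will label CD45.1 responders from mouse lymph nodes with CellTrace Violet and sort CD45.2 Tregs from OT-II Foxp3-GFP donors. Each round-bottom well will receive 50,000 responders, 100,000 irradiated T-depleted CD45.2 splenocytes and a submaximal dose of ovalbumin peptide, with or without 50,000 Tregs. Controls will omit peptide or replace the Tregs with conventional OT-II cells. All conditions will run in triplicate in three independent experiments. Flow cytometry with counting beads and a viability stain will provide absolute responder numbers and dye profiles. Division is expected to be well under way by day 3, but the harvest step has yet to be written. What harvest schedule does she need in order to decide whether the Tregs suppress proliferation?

CellTrace Violet halves at each division, so a responder collected on one day carries a record of how often it has divided since plating. The question is whether that record will still be readable, and the comparison still fair, when the student collects it.

Naive T cells usually take 30 to 40 hours to complete their first division and then divide roughly every 8 to 12 hours. By 72 hours, the leading cells should have divided about four or five times. The dye resolves around seven divisions, so both reduced entry into division and slower progress should be visible. At 48 hours, many cells would have divided once at most, leaving little to suppress.

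Would a later harvest help? If just half of the 50,000 responders divide four times, they yield 400,000 cells in a well that typically holds 200 µL. Another day or two could push that past a million. The uninhibited cultures would then risk exhausting their medium and their dye, allowing suppressed cultures to appear to catch up.

Next, consider what might mislead her at a single time point. Dividing Tregs could be mistaken for responders that have lost their dye, but gating on CD45.1 excludes them. Selective death could distort the percentage divided, but the viability stain and beads show how many live cells occupy each peak. Dividing each count by two for every division undergone even tells her how many starting cells are represented. Adding 50,000 extra cells could cause crowding or competition for peptide, but the conventional OT-II control tests that explanation. Finally, very strong stimulation can override suppression, which her submaximal dose guards against.

One harvest cannot tell her whether Tregs delay division or stop it permanently. Either would count as restraining proliferation, however, so her question does not require that distinction.

She should harvest all conditions once, at about 72 hours, in each of the three experiments. With division expected to be well under way by then, she can be quite confident that this is enough.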